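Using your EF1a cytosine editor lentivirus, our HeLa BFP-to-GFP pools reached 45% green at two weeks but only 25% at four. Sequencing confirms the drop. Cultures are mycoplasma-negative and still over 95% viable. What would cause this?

Most likely, unedited cells are outgrowing the edited ones. Sustained cytosine editor expression can slow growth without killing cells, so those that never expressed it, or silenced it before editing, gradually take over. Growing about 10% slower would explain your drop. Silencing alone wouldn't, because it cannot undo an edit.

Less likely, continued editing is adding bystander changes or indels to converted alleles. To distinguish these:

- Check whole alleles in your existing reads. A rise in intact BFP points to overgrowth, while more indels or extra substitutions point to repeated editing.
- Sort green and blue cells, then compare growth and Cas9 levels over a week. Green cells that stay green but grow more slowly support overgrowth.

For the next run, start with early-passage reporter cells, select until an untransduced control is dead, and maintain selection for the editor and guide if their markers allow. Resistance doesn't guarantee editor expression, so check Cas9 too. Measure GFP twice weekly and harvest, freeze or sort near the peak, probably around days 10 to 14.

If you need a lasting green population, sort it from your current pool. If that also declines, or you find repeated editing, deliver the editor transiently as mRNA or plasmid and then sort, which avoids both problems.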